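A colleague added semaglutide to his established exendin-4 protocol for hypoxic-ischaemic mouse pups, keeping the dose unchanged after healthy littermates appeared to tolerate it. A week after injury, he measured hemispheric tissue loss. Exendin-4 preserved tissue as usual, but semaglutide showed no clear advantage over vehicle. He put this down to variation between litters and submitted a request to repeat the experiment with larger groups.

Brain-injured pups can become hypoglycaemic for many hours on semaglutide even when the same dose of exendin-4 is safe, and healthy littermates cannot rule this out. Because low glucose worsens damage, a bigger repeat could simply reproduce the bias. He should tally deaths and test injured animals' glucose in each arm before injection, then after half an hour, two hours and a day. If it dips, he should rerun vehicle, the existing dose and half that dose, with and without 2 mg/g oral glucose, verifying correction. That would test masking, which remains a probable explanation only.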